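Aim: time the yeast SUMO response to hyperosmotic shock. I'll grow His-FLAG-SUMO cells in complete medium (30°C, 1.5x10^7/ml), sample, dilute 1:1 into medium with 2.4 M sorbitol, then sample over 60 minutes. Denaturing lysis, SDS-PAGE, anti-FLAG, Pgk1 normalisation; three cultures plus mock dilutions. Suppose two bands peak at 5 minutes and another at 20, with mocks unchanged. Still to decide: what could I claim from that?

The 1:1 dilution gives an abrupt step to 1.2 M sorbitol, and that is the only solute tested. Could the pattern belong to sorbitol itself? It would have to act as a nutrient, signal or toxin within minutes. Ordinary laboratory yeast take it up and metabolise it poorly, especially in glucose, and it is uncharged and chemically unreactive here. Its dominant effect at this concentration is to draw out water, shrinking cells within seconds and activating Hog1 within minutes. Peaks at 5 and 20 minutes fit that shock and the early adaptation to it. A second solute is therefore not needed to interpret this as an osmotic response.

The unchanged mocks account for dilution, fresh medium and handling. Denaturing lysis limits SUMO loss after sampling, and Pgk1 corrects for loading.

Provided the order holds in all three cultures, I can claim: "Hyperosmotic shock with 1.2 M sorbitol causes transient accumulation of SUMO conjugates with distinct kinetics, two species peaking at about 5 minutes and a third at about 20 minutes."

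Peak times are only as precise as the sampling intervals. The bands remain unidentified, so they need not be three different proteins, and their order does not imply that the early events cause the later one. For the figure, I will plot each band separately against time, normalised to Pgk1 from unsaturated exposures, showing the individual cultures and mocks.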